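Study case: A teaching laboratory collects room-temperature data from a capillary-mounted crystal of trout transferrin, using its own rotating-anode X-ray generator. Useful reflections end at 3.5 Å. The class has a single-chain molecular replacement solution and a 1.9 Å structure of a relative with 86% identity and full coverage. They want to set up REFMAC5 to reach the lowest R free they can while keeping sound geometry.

Question 1: Should the class include riding hydrogens?

Answer: No, they should choose MAKE HYDROGEN NO. Despite needing no additional parameters, hydrogens usually lift R free about half a point at resolutions poorer than 3 Å. Paired runs can confirm this for their version.

Question 2: Is a small fixed X-ray weight safer?

Answer: No, automatic weighting generally gives a lower R free.

Question 3: How should they use the relative?

Answer: They should run 40 homologue-restrained cycles, then separately run 20 with only jelly-body restraints at sigma 0.01. The model first borrows good geometry and then adapts to the measurements.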